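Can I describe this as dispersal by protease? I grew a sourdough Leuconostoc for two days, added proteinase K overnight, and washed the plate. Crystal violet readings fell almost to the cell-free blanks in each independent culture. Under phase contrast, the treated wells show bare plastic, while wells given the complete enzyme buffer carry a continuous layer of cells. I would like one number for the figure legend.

Yes. Staining becomes hard to interpret when protease or periodate leaves an attached layer, which may loosen and bind extra dye while another polymer, such as DNA, holds it in place. Your treated wells show bare plastic, so no such layer remains and the usual reading applies.

For each culture, calculate 100 × [1 − (treated absorbance − its blank)/(buffer control absorbance − its blank)]. Report the mean as percent reduction in staining, with its confidence interval, and state that microscopy confirmed detachment.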